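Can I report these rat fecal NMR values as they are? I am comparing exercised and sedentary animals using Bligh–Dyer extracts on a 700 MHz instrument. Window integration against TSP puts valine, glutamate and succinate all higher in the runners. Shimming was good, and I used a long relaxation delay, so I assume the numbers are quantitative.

Not yet. Neither precaution removes the broad 1–5 ppm background these extracts can retain, and runners might simply have more. See whether the troughs between peaks vary among animals.

If so, either ultrafilter fecal water from every rat with prerinsed 3 kDa devices, or filter matched portions from both groups and correct digitally. At each point, deduct the smallest intensity within 175 Hz on either side, then reset peak-free baseline to zero. Refine that distance against the filtrates, apply it universally, and requantify outside the water region. Report increases that remain and that the filtrates share.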